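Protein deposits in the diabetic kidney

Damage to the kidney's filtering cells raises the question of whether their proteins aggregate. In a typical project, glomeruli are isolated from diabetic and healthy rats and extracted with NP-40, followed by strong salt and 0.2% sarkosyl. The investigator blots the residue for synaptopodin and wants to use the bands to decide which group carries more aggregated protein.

Insolubility indicates aggregation only when the normal protein has been washed away. Synaptopodin ordinarily sits on actin bundles, which may withstand this extraction. An injured cell that loses bundles can thus yield a weaker band despite containing more aggregates.

A suitable preparation must pass two tests on pilot material: actin must be undetectable in the final pellet, and a known aggregate must survive. Gentle preparations also pass the second test, so the first is essential. Begin with paired cold washes in 0.5% Triton, then 1.6 M sucrose with Triton, then 1 M NaCl (including a 16-hour DNase digestion), then 0.5% sarkosyl. After the lysis stage, collect pellets at 130,000 × g for 45 minutes. Adjust the severity until both tests are satisfied.

Dissolve these pellets in 8 M urea with 1% SDS and compare the groups, using blinded presence calls if bands are faint. Some real aggregates will have been lost. Misleading decreases are not established for every actin-binding protein, so run each rat's homogenate and gently washed pellet alongside to see whether the preparations disagree.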